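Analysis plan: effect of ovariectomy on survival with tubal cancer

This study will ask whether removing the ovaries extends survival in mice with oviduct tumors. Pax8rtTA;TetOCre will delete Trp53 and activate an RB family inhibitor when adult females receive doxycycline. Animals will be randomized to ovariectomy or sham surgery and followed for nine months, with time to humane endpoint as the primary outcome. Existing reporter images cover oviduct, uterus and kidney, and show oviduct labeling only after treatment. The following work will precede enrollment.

We will first examine the thymus of reporter mice that have never received doxycycline. This driver can recombine in thymic epithelium even when the oviduct is tightly controlled. RB family inactivation makes that epithelium proliferate, and the resulting chest mass can kill within roughly two months. Both surgical arms could then reach endpoint from thymic disease, hiding any benefit of ovariectomy. Our existing images cannot exclude this, because they cover only organs predicted by the promoter.

**Tissues.** Selection will reflect driver expression, known leak and vulnerability to the mutation. Thymus, oviduct and ovary will be primary, with uterus and kidney secondary.

**Groups.** Six reporter females will drink 2 mg/mL doxycycline for two weeks, and six of the same age will remain untreated. Every mouse will supply all five tissues.

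**Scoring.** Thymic sections will be co-stained for EpCAM. For each animal, we will divide reporter-positive, EpCAM-positive cells by all EpCAM-positive cells, which avoids dilution by thymocytes. Organs will be reported separately. We expect drug-dependent oviduct labeling, an unlabeled ovarian surface and thymic labeling in both groups. Since the leak is thinly documented, our own counts will guide the decision.

**Pilot.** Thymic labeling will trigger a pilot of the complete cancer genotype, both induced and uninduced, even if reporter thymi are of normal size. Reporters show recombination without showing its consequences. We will monitor respiration and compare thymic weight and histology with Cre-negative littermates through nine months, or at humane endpoint if sooner.

**Decision.** If overgrowth appears, the survival study will move to a separately validated Ovgp1-based driver, or to oviduct organoids recombined in culture and transplanted into the ovarian fat pad. The original cross will be reserved for early lesions. We will not attempt dose reduction, because the leak occurs with no dose at all.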